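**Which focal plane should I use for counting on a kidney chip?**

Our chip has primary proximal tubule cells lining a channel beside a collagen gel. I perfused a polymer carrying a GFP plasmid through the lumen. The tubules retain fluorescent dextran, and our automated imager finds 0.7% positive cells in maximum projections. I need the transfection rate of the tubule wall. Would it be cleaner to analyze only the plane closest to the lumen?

**Best answer**

That plane would favor any unpolarized cells stuck to the luminal face of the wall. They get dosed first, cause no dextran leak, and merge with the wall in projections. At 0.7%, a few could explain everything.

Add nuclear, ZO-1 and E-cadherin stains, then collect confocal stacks from the gel into the lumen, with spacing no wider than 1 µm. Outline the wall with GFP switched off. Reslice through each positive in XZ and YZ, judging position against adjacent cells because the channel curves.

Use three bins: cells sharing the wall's junctional network and row of nuclei, cells lying luminal to that network, and unclear cases. Your rate is the positives in the first bin divided by all cells in that bin, times 100. Give the other bins alongside it.

Don't write off the luminal positives yet, since the wall may have ejected them after transfection. Image some chips sooner, collect the outflow as your apical wash, and examine undosed chips. Early positives in the wall, followed by extra luminal cells and green cells in the outflow, point to ejection.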